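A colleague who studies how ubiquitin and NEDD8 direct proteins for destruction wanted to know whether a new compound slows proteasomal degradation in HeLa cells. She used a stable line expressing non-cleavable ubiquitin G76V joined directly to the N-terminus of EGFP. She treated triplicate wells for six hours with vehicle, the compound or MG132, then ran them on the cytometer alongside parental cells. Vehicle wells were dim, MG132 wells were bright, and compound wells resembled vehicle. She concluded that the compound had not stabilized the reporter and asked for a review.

Her approach is sound, and she can analyze the data as usual.

A direct junction is a concern when non-cleavable NEDD8 sits at the N-terminus of GFP in mammalian cells. That fusion is nearly dark, so it can accumulate with little change in fluorescence, and it needs a spacer before flow cytometry is useful. Her construct carries ubiquitin. Ubiquitin-GFP fluoresces, and her bright MG132 wells show that accumulation is visible in these cells. She has no reason to rebuild it or calibrate its fluorescence against protein.

She should finish the work as follows.

1. Gate on intact single cells, using the same gates and detector settings throughout. Check that treatment has not caused heavy cell loss, since dying cells distort fluorescence measurements.

2. Confirm that the brightest samples are on scale, and record the mean GFP fluorescence of each well.

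3. Subtract the mean of the parental cells from each value. Autofluorescence can make up much of the signal from a short-lived reporter.

4. Divide each corrected value by the average corrected vehicle value to obtain fold accumulation. If vehicle is barely above background, report treated minus vehicle instead, because the ratio will be unstable.

5. Plot the individual wells with MG132 alongside, so that readers can see how large a response the assay can give.

6. Repeat on separate days, treating each day as one independent replicate, and report the compound's effect with a confidence interval.

If the repeats agree, she can state that the compound caused no detectable stabilization of this proteasome substrate at the chosen dose over six hours. A broader claim would need more doses and times, and flow cytometry remains a suitable readout for those experiments.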